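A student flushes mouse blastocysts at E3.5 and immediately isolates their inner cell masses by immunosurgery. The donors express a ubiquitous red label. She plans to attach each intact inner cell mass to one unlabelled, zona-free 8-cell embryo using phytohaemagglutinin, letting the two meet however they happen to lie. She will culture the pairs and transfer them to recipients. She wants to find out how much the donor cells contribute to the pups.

**1. How does a labelled pup arise from such a pair?**

The host blastomeres surround the donor cells and form trophectoderm, while the donor cells join the inner cell mass. Red tissue in the pup descends from donor cells that entered the epiblast.

**2. When does the side touching the host matter, and does it matter here?**

It matters at about E4.5, once primitive endoderm has sorted into a polarised layer on one face. That face must touch the host, because otherwise it stays outside in place of trophectoderm and the embryo fails before term. Her donors were used immediately at E3.5, when epiblast and endoderm precursors are still intermingled. There is no layer to orient.

**3. What should she do?**

She should proceed as planned, and her ubiquitous label is sufficient. She can join the pairs in M2 with 300 µg/ml phytohaemagglutinin, rinse them in M2, and culture them individually in KSOM under oil. After about 24 hours, she can transfer them to the oviducts of day-one pseudopregnant females, and later score red tissue in the pups.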